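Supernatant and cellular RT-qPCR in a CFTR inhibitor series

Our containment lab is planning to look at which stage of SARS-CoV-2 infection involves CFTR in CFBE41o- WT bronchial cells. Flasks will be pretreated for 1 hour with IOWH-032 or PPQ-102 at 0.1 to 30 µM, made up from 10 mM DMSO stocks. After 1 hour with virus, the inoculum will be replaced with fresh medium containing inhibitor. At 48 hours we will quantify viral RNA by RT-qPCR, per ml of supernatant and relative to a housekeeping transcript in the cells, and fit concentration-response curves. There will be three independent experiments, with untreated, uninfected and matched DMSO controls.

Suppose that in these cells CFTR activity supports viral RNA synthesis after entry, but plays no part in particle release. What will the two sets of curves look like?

Both sets of curves should fall with increasing inhibitor, because less RNA synthesis leaves fewer genomes both inside cells and available for export. A release block would instead lower supernatant RNA preferentially.

Host-cell poisoning could also lower both. However, DMSO reaches only 0.3% and is matched in controls, and housekeeping normalisation largely corrects the cellular measure for cell loss. Compound toxicity could steepen the highest-dose points, particularly in supernatant, so a parallel viability reading would help interpret those, but it would not reverse the decline.

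The expectation holds: for each inhibitor, cellular and supernatant viral RNA should fall roughly together, with similar half-maximal concentrations and no selective retention inside cells.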